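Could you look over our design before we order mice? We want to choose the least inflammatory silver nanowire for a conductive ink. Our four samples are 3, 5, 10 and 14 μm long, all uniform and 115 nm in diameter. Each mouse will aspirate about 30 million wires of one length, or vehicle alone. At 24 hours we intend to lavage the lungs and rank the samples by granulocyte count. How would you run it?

Your samples are all silver nanowires between 3 and 14 μm, matched by number and read at one day. Across such a series, lavage and histology give the same order, so your readout will do the job.

The trouble comes when long amosite asbestos is compared with long nanowires at equal mass. There the asbestos can return fewer granulocytes despite worse lesions, and washing, which gathers only free airspace cells, does not show the tissue damage. Your design contains no such comparison.

1. Convert number to mass. The dose equals number × density × π × diameter² × length / 4. With silver at 10.5 g/cm³, 30 million of your wires weigh about 3.3 μg per micrometre of length. That means roughly 10, 16, 33 and 46 μg per mouse for the four samples.
2. Assign mice at random to well-replicated groups. Keep the vehicle group as your baseline, and let the 14 μm wires serve as the long-fibre control.
3. Disperse each sample evenly just before dosing, and give every animal the same volume, so that the groups really are matched for number.
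4. At 24 hours, euthanise the mice, cannulate the trachea and lavage three times with 800 μl of ice-cold sterile saline. Keep the fluid on ice and record how much comes back.
5. Count total cells, then do differential counts on coded, stained slides. Multiply the total by the granulocyte fraction to obtain granulocytes per mouse.
6. Compare each length with vehicle and with the other lengths, showing individual animals. Report both mass and fibre number, and treat samples that you cannot distinguish as tied.

You need no additional animals for histology. Rank the four wires on lavage granulocytes as planned, and take the lowest forward, settling any tie on how well the ink performs.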